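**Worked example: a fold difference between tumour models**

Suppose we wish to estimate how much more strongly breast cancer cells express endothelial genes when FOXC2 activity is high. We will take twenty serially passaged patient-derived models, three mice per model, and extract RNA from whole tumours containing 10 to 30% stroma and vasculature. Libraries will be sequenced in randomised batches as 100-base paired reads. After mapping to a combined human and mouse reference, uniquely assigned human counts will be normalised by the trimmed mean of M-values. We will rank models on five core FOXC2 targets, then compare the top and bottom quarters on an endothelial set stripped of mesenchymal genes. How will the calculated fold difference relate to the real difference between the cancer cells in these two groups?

The main competing source of endothelial transcripts is the vasculature, which could be more abundant in FOXC2-high tumours and so would not cancel between groups. In serially passaged xenografts, however, the original human stroma has essentially been replaced by mouse cells. Human reads therefore represent cancer cells, provided the species are separated accurately.

Human and mouse coding sequences differ at roughly 15% of positions, so a pair of 100-base reads usually contains many distinguishing bases, and ambiguous pairs are discarded. As a rough illustration, a vascular transcript at 30 counts per million with 0.1% misassignment would contribute 0.03 counts per million. That matters only for genes practically silent in the cancer cells, which ordinary expression filtering removes. Discarding conserved human sequence loses about the same fraction of a given gene in both groups, so that error does cancel.

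Differing stromal content could also affect the denominator, but normalisation uses human counts alone. Moving from 10% to 30% stroma therefore reduces usable depth by roughly a fifth without diluting normalised expression. The trimmed mean requires that most genes do not shift together, and nothing here suggests otherwise.

Finally, selection could build in the answer if the ranking and outcome measured the same genes. With the five targets kept out of the endothelial set, and mesenchymal genes already removed, there is little room for this. Imperfect ranking could soften the contrast attributable to FOXC2, but would not distort the measured difference between the models actually selected.

The calculated fold difference should therefore approximate the real difference in relative endothelial gene expression between cancer cells of the top five and bottom five models, without substantial stromal inflation or dilution. It is an average across those cells and shows an association with FOXC2 activity, with causation requiring a perturbation experiment.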